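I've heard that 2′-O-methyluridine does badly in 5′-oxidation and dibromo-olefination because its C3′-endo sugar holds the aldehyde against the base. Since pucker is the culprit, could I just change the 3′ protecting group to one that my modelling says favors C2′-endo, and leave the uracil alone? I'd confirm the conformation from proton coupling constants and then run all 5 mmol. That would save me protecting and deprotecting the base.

The poor yields appear when this uridine goes through oxidation and CBr₄/PPh₃ with its base unprotected. A highly polar compound forms, and heat and time won't turn it into olefin. The uracil probably takes part, but pucker is only one possible explanation. The free imide might instead react with the olefination reagent, in which case your shortcut could fail even with perfect coupling constants. Benzoylating N3 should help in either case.

So treat the 5′-O-DMT, 3′-O-TBDPS compound with benzoyl chloride and diisopropylethylamine in pyridine first. Then copy the rest of the working route: detritylate with trichloroacetic acid and triethylsilane, oxidize with IBX in acetonitrile at 85 °C behind a shield, filter the cooled mixture, and dry the aldehyde thoroughly. Add it at 0 °C to premixed CBr₄/PPh₃ and finish at room temperature. Expect about 50–55% over the last two reactions. That figure belongs to the whole procedure, so keep the TBDPS as well.

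Try your conformational idea on 0.1 mmol beside a benzoylated control if you wish, and send the main batch through the benzoyl route.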